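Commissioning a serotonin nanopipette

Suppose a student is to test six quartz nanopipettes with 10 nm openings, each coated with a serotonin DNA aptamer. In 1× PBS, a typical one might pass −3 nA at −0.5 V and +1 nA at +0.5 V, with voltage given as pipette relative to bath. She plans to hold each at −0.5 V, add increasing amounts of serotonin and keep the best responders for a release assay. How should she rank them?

The telling detail is the unequal current at the two polarities. These pipettes rectify, and the student has picked the high-current branch. Serotonin sensors of this kind respond on the low-current branch, at positive bias, so her test could fail all six even if all six work.

She should sweep each pipette from −0.5 to +0.5 V, several times in plain PBS and then in ascending standards, treating a scrambled-sequence pipette identically. The quantity to calibrate is

response = (current in standard − current in blank)/current in blank,

with every current taken at +0.5 V.

Serotonin raises this current and weakens rectification. That direction cannot be deduced from the molecule's charge, since dopamine carries the same charge and lowers the current through its own sensor. Changes in the aptamer layer's charge density and in how easily ions cross it may explain the difference, but that account is unproven.

She should rank the pipettes by their rise at +0.5 V relative to blank drift and keep the best, however flat they look at −0.5 V.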